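Dear colleague,

A fly physiologist would naturally assume that blocking fat export from the larval gut for longer traps more fat. When the trafficking protein dynamin is inhibited, droplets do accumulate within hours. Yet after a day they have largely gone, possibly because uptake fails too.

Pharmacologists meet something similar when they block protein synthesis to ask whether a gene's induction needs new protein. Some transcripts lag at first and then catch up, probably through stress signalling and lost repressors, and so appear never to have been inhibited. In both fields, extra time lets a second process cover the tracks of the first.

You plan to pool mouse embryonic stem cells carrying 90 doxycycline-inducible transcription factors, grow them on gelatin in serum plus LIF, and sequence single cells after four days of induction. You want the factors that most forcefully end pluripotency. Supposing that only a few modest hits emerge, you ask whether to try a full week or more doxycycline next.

Both options assume that the evidence keeps accumulating. But if a response sets off its own disappearance, a feeble endpoint may mean that you arrived late. Your differentiating cells correspond to the fat droplets, and their replacement by undifferentiated neighbours restores a normal appearance, as the transcripts' recovery does. One difference matters: you lose the responding cells themselves, so you must count them as well as score them. Otherwise you could discard your best factors as inactive.

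I would try a shorter induction. Potent factors remodel the transcriptome within 12–24 hours despite LIF, after which their cells divide slowly and die more often. Even three days selectively removes strong hits. Keep the dose, harvest at about 24 hours, and add a sample near 72 hours for slower factors if you can. Put cell counts beside every score, keep early hits that later vanish, and retest the dwindling factors individually.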